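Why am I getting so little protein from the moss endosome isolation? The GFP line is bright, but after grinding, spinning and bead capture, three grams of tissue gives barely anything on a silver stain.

A faint silver stain may be close to the real yield. Endosomes hold a tiny share of cell protein, moss fresh weight is largely water, and a clean capture may give only nanograms spread over many bands. Before scaling up, run an anti-GFP blot on equal proportions of homogenate, each pellet, bead input, flow-through and eluate, plus the beads boiled in SDS buffer. If the bait and a second endosome marker are enriched over a wild-type control, the isolation works.

If most GFP is in the first debris pellet, breakage is poor, which is the likeliest real loss in moss. Look for intact cells under the microscope. Use protonemata about a week old, blot them well, and grind on ice with a little sand in 2 to 3 ml of buffer per gram. A reasonable buffer is 50 mM HEPES at pH 7.5, 0.4 M sucrose, 1 mM EDTA, 1 mM DTT, 0.5% PVP and protease inhibitors, without detergent.

If GFP disappears into a later clearing pellet, you're spinning out the endosomes. Clear at 1,000 × g and then about 5,000 × g, for 10 minutes each, and capture straight from that supernatant.

If it stays in the flow-through, check that the tag faces the cytosol and that the fusion is intact, since free GFP at about 27 kDa also makes a line bright. Try about 50 µl of magnetic anti-GFP bead slurry for an hour at 4 °C, as vesicles can't reach most sites inside agarose. If GFP remains on the beads, elute in 20 to 30 µl of hot SDS sample buffer and load it all.

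When recovery looks good at every step, scale up to around 10 g if you need more. For mass spectrometry, send a pilot sample with its wild-type control first, because a barely visible lane can still be enough.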